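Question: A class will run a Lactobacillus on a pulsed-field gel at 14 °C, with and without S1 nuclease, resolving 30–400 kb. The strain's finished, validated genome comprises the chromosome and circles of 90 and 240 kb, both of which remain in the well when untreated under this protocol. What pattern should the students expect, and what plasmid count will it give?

Model answer: Counting bands uses mobility as a stand-in for identity, which fails whenever different molecules travel the same distance. On S1 gels, a newly opened circle can settle on a linear plasmid's band, so that two plasmids look like one in both lanes.

That requires a plasmid already migrating in the untreated lane, and this strain has none. Two opened circles could also overlap, but only if their lengths were similar. These differ by 150 kb and both fall within the resolving range.

The students should see no plasmid band without S1 and two with it, near 90 and 240 kb. They can size these against a linear ladder in the ordinary way, and their count of two will be correct.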